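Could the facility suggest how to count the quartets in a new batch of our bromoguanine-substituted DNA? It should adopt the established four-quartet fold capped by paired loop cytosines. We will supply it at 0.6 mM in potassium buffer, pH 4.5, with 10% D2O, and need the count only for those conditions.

Losing iminos to deuterium is the usual concern, but your solvent is 90% ordinary water. More relevant is the ionisable group beside the protons being counted, since a neighbour flickering between charge states can smear signals away. Near neutrality this fold loses a whole quartet's iminos, probably for that reason, and four layers look like three.

That loss requires the right pH, however. Broadening sets in around 6, and at 4.5 you are well on the acidic side, where the quartet is visible. You also have no need to extend the answer to another pH.

One ordinary proton spectrum at 25 °C will do. We will integrate the conformer's Hoogsteen iminos and divide by four times its average resolved one-proton area.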